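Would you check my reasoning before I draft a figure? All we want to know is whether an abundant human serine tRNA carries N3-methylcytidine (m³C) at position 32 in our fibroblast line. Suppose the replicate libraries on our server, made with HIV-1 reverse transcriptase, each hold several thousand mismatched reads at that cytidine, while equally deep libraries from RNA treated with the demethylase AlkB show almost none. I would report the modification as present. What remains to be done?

Only the routine checks remain. The choice of reverse transcriptase matters when informative reads are scarce, as with rare tRNAs or a search for weak sites. On synthetic m³C RNA, in one sequence context, the HIV reaction stops more often than ProtoScript II, which is why I would normally start a new map with the latter.

You have a yes-or-no question and thousands of mismatched reads that depend on an AlkB-removable modification. Stops can cost you evidence, but they do not undermine the reads that got through. Additional read-through would leave the answer where it is.

Finish the analysis from the files you have.

1. Confirm that the reads belong to the intended serine tRNA and that the cytidine is position 32 in standard numbering. Where gene copies are indistinguishable, name the family.
2. In each library, divide non-C calls at that position by its coverage. Keep the replicates separate so that readers can see their agreement.
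3. Do the same at unmodified cytidines to show the background from copying and sequencing errors.
4. Work out AlkB sensitivity as 1 − (treated rate / untreated rate). On your supposition it will be close to 1, comfortably beyond a starting requirement of 0.5. A genomic variant would persist after demethylation, so this control carries much of the argument.
5. Plot the untreated and treated rates side by side, with coverage, and name the enzyme and reaction conditions in the legend. Mention that position 32 of human serine tRNAs is an established m³C site, which supports the identity of the modification.

Keep the claim to presence. The mismatch percentage is not the percentage of molecules methylated, and converting one to the other would require a calibration that your question does not need.

Use the existing HIV libraries and report that this tRNA carries m³C at position 32.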